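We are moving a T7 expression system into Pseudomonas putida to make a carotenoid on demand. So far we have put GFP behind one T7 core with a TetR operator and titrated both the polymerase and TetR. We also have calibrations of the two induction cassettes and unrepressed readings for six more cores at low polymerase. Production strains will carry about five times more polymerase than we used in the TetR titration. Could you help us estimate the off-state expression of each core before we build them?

Most people would fit a Hill curve and reuse its bottom plateau for every strain. That would underestimate your production strains' off state. Repressed T7 promoters keep a leak that more TetR cannot remove, and it scales with polymerase level and core strength. Use:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where x = T/K_A.

T and R are your calibrated polymerase and TetR levels.

First check each promoter without polymerase for host transcription. Fit maximum α, background β, exponent m and the reference activation constant K_A from the polymerase titration. The TetR transition gives K_R and n, and its plateau gives δ = (floor − β)/x, provided TetR is still rising there. Solve for the other cores' K_A values from their unrepressed readings.

Each off state is then β + δT/K_A, so expect fivefold more polymerase to give about fivefold more leak.

This relationship is empirical and comes from E. coli. Test it in P. putida by fully repressing two very different cores at two polymerase levels. Floor minus background should be proportional to x.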